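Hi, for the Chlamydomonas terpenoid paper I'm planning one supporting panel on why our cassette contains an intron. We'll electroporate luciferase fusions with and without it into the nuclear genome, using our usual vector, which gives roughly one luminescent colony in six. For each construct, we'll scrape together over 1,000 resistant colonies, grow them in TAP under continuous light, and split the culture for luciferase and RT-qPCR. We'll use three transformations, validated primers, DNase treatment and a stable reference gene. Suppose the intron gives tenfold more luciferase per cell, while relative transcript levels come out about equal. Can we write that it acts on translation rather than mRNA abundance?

Tenfold more luciferase from equal amounts of RNA suggests better translation, provided that both constructs make the same protein and that the RNA measured is the message producing it. Correct splicing should ensure the first condition. Pooling over 1,000 colonies in three transformations averages out position effects, while DNase, validated primers and a stable reference address the usual qPCR errors.

The second condition is weaker, because five in six resistant colonies are dark. They contribute no light but may still contribute RNA. Electroporated DNA is often truncated or rearranged in Chlamydomonas, and a luciferase fragment can be transcribed, in either orientation, from a neighbouring gene or the selected marker. A short amplicon counts these products along with intact mRNA, and further transformations reproduce that background.

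Suppose the intron acts entirely by raising functional mRNA from one unit to ten. With twenty units of nonproductive RNA in each pool, qPCR compares 21 with 30, a difference of only half a cycle, while luciferase rises tenfold. This requires the average dark colony to contain about four times as much target RNA as a luminescent intronless colony. That would not happen if nearly all dark colonies were silent. However, intronless transgenes are often very weakly expressed in this alga, so a minority of fragments landing in active genes could supply it. The actual background is unknown, and none of the planned controls measures it. Results are mixed across labs on whether qPCR of mostly dark pools really hides differences between constructs. Since introns commonly increase transcript abundance in Chlamydomonas, this alternative deserves weight.

The translation claim therefore carries a real risk of being wrong and should be left out. The panel can say that the intron increases luciferase activity about tenfold in pooled transformants, which fully justifies the cassette design without assigning a mechanism.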